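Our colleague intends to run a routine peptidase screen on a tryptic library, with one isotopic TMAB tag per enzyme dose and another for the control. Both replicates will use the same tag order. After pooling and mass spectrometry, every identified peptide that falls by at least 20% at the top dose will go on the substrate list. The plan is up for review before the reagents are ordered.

The main change concerns which peptides are eligible. Experience with TMAB-labeled carboxypeptidase D digests is that those bearing Cys, Tyr or His differ from channel to channel with no relation to dose. That behavior could put uncleaved peptides on this list. It has no established size, so raising the threshold is not a dependable answer.

As a precaution, strike out every sequence containing one of those residues, whether or not it is detected in modified form, and record how many go. The filter is a practical default rather than a proven improvement on analyzing the full list.

The tag order should also change in the second replicate. A real loss will stay with the enzyme, while a reagent effect will move with the tag.

For eligible peptides, compute 1 − (enzyme signal / control signal) at the top dose. The 20% working threshold can stay, with 60% or more marking good substrates and rising products handled separately. The screen should proceed with these changes, and its report should call the three residues untested rather than disfavored.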